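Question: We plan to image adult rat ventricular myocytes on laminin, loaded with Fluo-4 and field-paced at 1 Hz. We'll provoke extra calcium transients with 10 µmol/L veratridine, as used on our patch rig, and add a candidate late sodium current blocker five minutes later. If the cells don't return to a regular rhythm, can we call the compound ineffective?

Best answer: Your dose comes from a preparation in which the consequences of the drug are held in check, and is going into one in which they can build. When each cycle leaves something behind for the next, a slight disturbance can grow into a large one.

A patch pipette controls voltage and washes out incoming sodium. In a beating cell, a few modified channels probably add sodium with every beat, and sodium/calcium exchange then favours calcium loading. Your cells might be past saving before the compound arrives, so even a good blocker would fail.

In paced adult mouse ventricular cells, about 20 nmol/L can produce unpaced transients within minutes, and higher doses cause irreversible overload. Channel potency can overstate the dose needed a hundredfold or more. For rat this is only a suspicion, so settle it with a pilot. Start near 20 nmol/L, record continuously, and count peaks that fall between stimuli. Go down if cells head toward hypercontracture, and up in small steps if they stay regular. Judge your compound at a dose that sustains extra events and leaves cells alive throughout.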